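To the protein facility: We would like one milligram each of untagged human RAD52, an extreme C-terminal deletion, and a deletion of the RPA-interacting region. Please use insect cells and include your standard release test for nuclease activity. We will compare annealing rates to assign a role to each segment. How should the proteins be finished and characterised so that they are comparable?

Thank you for the request. Stray nuclease is the first fear in most DNA assays, but the release test covers it. We would pay more attention to the fact that these chains work as multimers. A certificate of purity says nothing about their arrangement, and if variants favour different arrangements, a difference in architecture gets read as the loss of a functional site.

For RAD52, open and closed rings can pass identically through SDS-PAGE, intact mass and circular dichroism. Closed rings can have about tenfold lower ssDNA affinity, anneal less well and fail to respond to RPA. Both your deletions can enrich them, so both might look defective for that reason alone. Some labs see this mixture and others do not, so each batch needs its own check.

We suggest Resource S in 25 mM HEPES pH 7.0 with reductant and a 0.2–0.6 M NaCl gradient, followed by electron microscopy class averages to identify the peaks. Where there are two forms, we will pause for five column volumes at the first peak, which should be open rings, near 0.28 M for wild type. We will then resume the gradient and gel-filter the pools separately. Please compare open with open wherever possible, at equal ring concentrations, counting ten subunits per open ring and eleven per closed ring.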